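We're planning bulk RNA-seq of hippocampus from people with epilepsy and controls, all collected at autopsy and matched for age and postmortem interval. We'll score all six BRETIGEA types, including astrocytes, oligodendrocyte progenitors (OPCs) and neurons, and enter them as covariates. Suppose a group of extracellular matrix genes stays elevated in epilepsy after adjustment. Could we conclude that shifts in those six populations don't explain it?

Comparing surgical with postmortem tissue is the familiar objection, but all your samples will come from autopsies.

Your inference rules out an explanation by controlling for an indirect index of it. That works only as well as the index does. One built from measurements that scarcely covary still has a value for every sample, yet adjusting for it may leave the real influence largely untouched.

I'd doubt the OPC index most. In aged temporal and prefrontal cortex, its markers intercorrelate at around 0.1, against 0.4–0.8 for the rest, and the estimates depend on which are used. Why is unknown, and hippocampus may differ. If it behaves similarly, an increase in OPCs could survive adjustment and be misread as upregulation within cells.

So hold that conclusion until you've examined the scores. Take 100 top markers per type and calculate the median pairwise correlation, using those cortical values as loose benchmarks. Also correlate estimates from 100 random subsets, each containing 50 of the top 500 markers, or 25 of 250 for OPCs. Plan on adjusting for the other five types, provided they pass, and add OPCs only if they prove coherent and stable here. Otherwise, omit them and report that OPC abundance remains a possible explanation.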